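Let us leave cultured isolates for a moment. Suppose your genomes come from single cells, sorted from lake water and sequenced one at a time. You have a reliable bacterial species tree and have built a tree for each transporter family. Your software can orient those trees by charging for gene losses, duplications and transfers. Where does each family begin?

A hurried analyst would make transfer cheap because bacteria swap genes often, and would misplace roots. In simulated prokaryotic families, costlier transfer improves reconciliation roots even when transfer is rampant. Carry that setting over to your lake cells: use loss/duplication/transfer costs of 1/2/5 instead of 1/2/3. Reconciliation's advantage isn't established for real families, but it is the default when events are few. Heavy transfer still drags its roots tipward. So, with reconstructed trees like yours, root moderately or heavily transferred families by minimal ancestor deviation, which picks the most clocklike root.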